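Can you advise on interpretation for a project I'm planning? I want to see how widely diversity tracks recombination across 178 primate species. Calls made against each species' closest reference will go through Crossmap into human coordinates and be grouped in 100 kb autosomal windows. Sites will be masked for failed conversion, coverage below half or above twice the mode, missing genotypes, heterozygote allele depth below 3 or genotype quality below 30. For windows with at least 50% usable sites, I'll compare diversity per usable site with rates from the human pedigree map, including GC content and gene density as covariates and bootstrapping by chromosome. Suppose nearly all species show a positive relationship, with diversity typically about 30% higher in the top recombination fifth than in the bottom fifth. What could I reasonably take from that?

My first thought is whether conversion and masking could manufacture this pattern. Poorly mapping windows may include diverse, highly recombining subtelomeric regions, but losing those would tend to flatten the relationship. To create a 30% difference, filtering would have to remove variation preferentially from low-recombination windows across nearly all species. With most primate autosomal sequence alignable and diversity calculated per usable site, I find that unlikely.

I also wonder about borrowing the human map. Hotspots turn over quickly, but broader rates are better conserved, so the mismatch should mostly weaken the signal, especially in distant species.

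Mutation matters more for interpretation. Recombination is associated with higher mutation rates, and GC content and gene density will not fully absorb that. I doubt it explains everything, but it could contribute.

I would conclude that diversity rises with recombination very widely across primates, within the alignable autosomal genome, and that the broad recombination landscape is conserved enough for the human map to predict it. That fits widespread linked selection, without distinguishing background selection from sweeps. I would treat 30% as a descriptive, possibly attenuated contrast, and check diversity divided by local divergence before attributing its size to selection.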